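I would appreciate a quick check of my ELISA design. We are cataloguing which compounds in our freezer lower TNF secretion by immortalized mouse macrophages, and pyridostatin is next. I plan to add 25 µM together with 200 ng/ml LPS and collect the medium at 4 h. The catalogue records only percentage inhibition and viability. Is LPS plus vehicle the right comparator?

Yes, it is. Simultaneous dosing becomes a problem when it is used to demonstrate G-quadruplex stabilization, because LPS abolishes pyridostatin's increase in BG4 antibody staining in a mouse macrophage line. Your catalogue makes no claim about G-quadruplexes, and co-treatment measures exactly what it records.

Include unstimulated wells to confirm TNF induction, measure viability with both agents present, and run three independent experiments. Calculate inhibition as 100 × (1 − TNF with drug and LPS / TNF with vehicle and LPS). Go ahead with your planned comparison.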